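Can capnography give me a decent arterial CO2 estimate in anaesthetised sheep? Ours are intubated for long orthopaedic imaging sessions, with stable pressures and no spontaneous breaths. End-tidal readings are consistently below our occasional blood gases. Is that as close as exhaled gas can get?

Probably not, because the gap need not behave as fixed dead-space dilution. In passively ventilated adult humans, pausing at end-inspiration for 10 seconds and then allowing 4 seconds of expiration eliminates it on average, probably because gas mixes and slow lung units empty. The end of that first exhalation reads about 1–2 mm Hg above arterial, with an SD around 3, so add nothing to it. Those figures are unvalidated in sheep. With your veterinarian's approval, compare it against blood drawn immediately before the pause, checking both bias and scatter before relying on it.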